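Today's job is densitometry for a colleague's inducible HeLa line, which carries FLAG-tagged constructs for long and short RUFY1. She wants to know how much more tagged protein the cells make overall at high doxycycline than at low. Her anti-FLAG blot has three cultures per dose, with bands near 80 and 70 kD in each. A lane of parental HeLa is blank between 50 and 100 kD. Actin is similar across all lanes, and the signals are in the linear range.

A pair of bands like this can arise in two ways. The antibody may recognize two forms of its target, or it may recognize one form plus an unrelated protein of a plausible size. I know the second happens when HeLa lysate is probed with the RUFY1 antibody sc-398740. Its 70 kD band withstands knockdown, so only the 80 kD band should be counted, and only as the long isoform. Including the other would mute any real difference.

Could a host protein be contributing here? This membrane was probed for FLAG, and the comparably loaded parental lane has nothing at either position. A cross-reacting HeLa protein would have shown up there. Both bands therefore depend on the constructs, and the ordinary sum answers her question.

First, I'll make sure the image has bright bands on a dark background. I'll outline the upper band, the lower band and actin in each lane, with a clean neighboring patch as background for each.

Second, I'll subtract the background mean from each band mean and multiply by the box area to get its signal.

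Third, I'll add the two FLAG signals and divide by actin from the same lane, giving R = (S_upper + S_lower) / S_actin.

Fourth, I'll divide every R by the mean R of the low-dose cultures on this membrane. The average of the high-dose values is the fold increase she wants, and I'll show the separate cultures alongside it.

Fifth, I'll copy the FLAG boxes onto the parental lane, where sound background subtraction should leave about zero.

I'll send the result as total FLAG-tagged RUFY1, with long and short forms combined. That wording matters because anti-FLAG does not see the cells' own RUFY1. There is no reason to omit the lower band, which is part of what she asked me to measure.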